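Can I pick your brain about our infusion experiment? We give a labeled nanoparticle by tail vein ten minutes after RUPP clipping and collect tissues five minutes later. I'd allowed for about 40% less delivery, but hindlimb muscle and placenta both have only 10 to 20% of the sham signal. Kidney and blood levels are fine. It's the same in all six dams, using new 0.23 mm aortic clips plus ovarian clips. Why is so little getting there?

Most likely, flow really is that low. A 0.23 mm clip nearly closes the aorta on placement, leaving roughly 15% of distal flow. The familiar 40% reduction better describes established RUPP five days later, probably after collaterals have compensated. Your pattern fits, since placenta and hindlimb are downstream of the aortic clip, while normal kidney and blood levels argue against a dosing or particle problem.

Correctly sized clips can explain this, but check the new ones with a feeler gauge and avoid squeezing them during placement. Confirm the drop with a transit-time probe on the distal aorta, or by Doppler, for ten minutes before clipping and 15 afterward, ideally against an older clip. Similar drops with both point to the standard gap, while a deeper drop with the new batch points to the clips. Fluorescent microspheres given into the left ventricle are a good alternative for measuring regional flow.

If you want delivery in established RUPP, keep your clips, place them on GD14 and dose on GD18 or 19. For an acute aortic reduction near 40%, start around 0.43 mm. That gap is approximate, so have 0.38 and 0.48 mm ready and calibrate against the probe, or titrate an adjustable occluder. Check placental flow separately, since the ovarian clips also restrict it, and don't assume a wider gap gives the same hypertension. Dams recovering with persistently cold or paralyzed hindlimbs have excessive restriction and need prompt veterinary attention.

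At five minutes, much of your signal may still be intravascular, so add a blood pool marker and a 30 to 60 minute collection to distinguish slow arrival from reduced uptake.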